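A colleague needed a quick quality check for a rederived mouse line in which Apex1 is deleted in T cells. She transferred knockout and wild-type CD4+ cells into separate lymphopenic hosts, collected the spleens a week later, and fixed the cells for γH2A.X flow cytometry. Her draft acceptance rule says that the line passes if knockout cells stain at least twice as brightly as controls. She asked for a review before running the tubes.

This rule would probably reject a good line. Expect wild-type cells to be the brighter population.

Normal T cells stain strongly while proliferating, because γH2A.X reflects kinase signaling at breaks and stressed replication forks. Apex1 cuts the backbone at abasic sites. Without it, those sites accumulate uncut, which plausibly removes a source of signal. The knockout cells also divide less and die more. Before setting any such rule, ask whether the missing enzyme makes or resolves breaks, and whether the mutant will keep cycling.

I recommend rebuilding the check as follows.

1. Stain naive and two-day-activated wild-type cells. Activation alone should raise intensity severalfold.
2. Mix congenically marked knockout and wild-type cells equally, label them with a division dye, and transfer them into the same hosts.
3. Between days five and nine, divide knockout γH2A.X intensity by wild-type intensity within each host. Expect a ratio below one.
4. Recalculate within matched division and DNA-content gates. A gap that closes points to reduced cycling, while one that remains makes reduced repair signaling more plausible.
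5. On day four or five, sort by genotype and division number, and measure abasic sites with an aldehyde-reactive probe. The knockout excess should be greatest beyond two divisions. Base acceptance chiefly on this measurement.
6. Around day five, stain for cleaved caspase-3 and annexin V. Dim γH2A.X with abundant lesions and increased apoptosis indicates failed repair.
7. Confirm the cause by re-expression. Full-length and redox-dead Apex1 should restore division and clear lesions, whereas endonuclease-dead Apex1 should not.

The evidence for lower staining is limited and comes from lymph nodes, so spleen is a likely extrapolation. Results also vary between labs. Run lymph nodes alongside spleen and confirm the direction before putting γH2A.X into any acceptance rule.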